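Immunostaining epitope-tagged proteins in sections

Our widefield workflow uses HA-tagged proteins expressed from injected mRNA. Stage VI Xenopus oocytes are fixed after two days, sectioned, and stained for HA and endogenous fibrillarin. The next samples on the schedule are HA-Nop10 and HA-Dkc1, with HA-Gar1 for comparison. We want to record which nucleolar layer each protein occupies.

1. Move Dkc1 to embryos, and pilot Nop10 in both hosts. Anti-HA detects only newly made protein, which, like a fluorescent fusion, must find room in the oocyte's existing nucleoli. Gar1 and Nhp2 manage this, whereas tagged Dkc1 and Nop10 do not visibly accumulate, probably because resident copies rarely leave. Dkc1 accumulates in embryos, but that remains unconfirmed for Nop10.

2. Start with 100–500 pg per embryo by the two-cell stage, and fix the next day, after gastrulation, because the earliest embryos lack mature nucleoli.

3. Stain HA-Gar1 in parallel to confirm that expression and staining work. Its success does not show that other subunits have vacant sites.

4. Calculate nucleolar over nucleoplasmic HA signal, each corrected for background. Avoid extraction before fixation, which inflates this ratio. Assign a layer only when it is clearly above one.

5. Record an oocyte negative as "new protein did not accumulate", because the endogenous protein may still be there. Neither more mRNA nor brighter detection is likely to overcome occupied sites.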